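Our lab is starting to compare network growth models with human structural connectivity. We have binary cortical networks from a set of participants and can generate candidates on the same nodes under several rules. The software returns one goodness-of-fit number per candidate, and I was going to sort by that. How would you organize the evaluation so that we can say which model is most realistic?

Give long connections and hub locations their own tests before declaring a winner. Your number is probably max(KS), which keeps the biggest of four distribution differences, covering degree, clustering, betweenness and connection length. It is more sensitive to short connections being moved, even at unchanged length, because clustering suffers. Errors in long connections get off lightly while doing more to alter which regions are hubs.

Make a table with short, middle and long connections, using boundaries near 30 and 90 mm. For each, enter the share of real connections found and the share of generated connections that are spurious. Read the long row first, since even a top-ranked model may find hardly any. Underneath, put the rank correlation between real and generated node degrees.

Then calculate max(KS) and degree correlation between your participants, keeping atlas and density fixed. Call a model realistic only if it reaches their range on both.

This advice has not been established for weighted or subcortical networks. If you only need plausible distributions, sorting by the existing number is reasonable.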